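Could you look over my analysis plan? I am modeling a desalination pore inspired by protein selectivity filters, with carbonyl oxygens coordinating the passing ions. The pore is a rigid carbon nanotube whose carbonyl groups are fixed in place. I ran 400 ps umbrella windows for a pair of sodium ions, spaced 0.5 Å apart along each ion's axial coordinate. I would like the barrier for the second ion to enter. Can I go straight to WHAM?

Yes, go ahead. In a protein filter, I would first look for a side chain whose occasional rotation shifts the ion-binding backbone. That can hide a stable state in short windows and calls for one map per restrained rotamer. Your tube is rigid and its carbonyls are fixed, so no such motion exists. Verify histogram overlap, discard the equilibration period, and run two-dimensional WHAM on the sodium positions. Read the entry barrier along the lowest free-energy path, and estimate its uncertainty from blocks of the trajectories.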